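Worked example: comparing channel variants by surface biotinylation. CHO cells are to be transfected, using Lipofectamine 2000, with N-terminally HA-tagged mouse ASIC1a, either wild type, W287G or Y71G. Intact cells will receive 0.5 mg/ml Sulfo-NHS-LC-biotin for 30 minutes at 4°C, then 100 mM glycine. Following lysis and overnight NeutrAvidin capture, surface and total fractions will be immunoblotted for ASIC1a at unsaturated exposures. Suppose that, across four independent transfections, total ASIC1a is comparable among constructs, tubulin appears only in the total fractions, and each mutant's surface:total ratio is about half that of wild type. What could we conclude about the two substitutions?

Sulfo-NHS-LC-biotin cannot cross intact membranes, and trafficking essentially stops at 4°C, so the surface:total ratio reports the relative share of channel at the plasma membrane. The absence of tubulin from the surface fractions argues against labelling of leaky cells, and comparable totals exclude lower expression as the explanation.

Could the HA tag alter trafficking? It might shift the baseline, but all three constructs carry it. To create this difference, a cytoplasmic tag would have to interact selectively with both substitutions on the extracellular side, which is unlikely.

We can conclude that W287G and Y71G each roughly halve steady-state ASIC1a surface expression in CHO cells, through reduced delivery, faster removal or both.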